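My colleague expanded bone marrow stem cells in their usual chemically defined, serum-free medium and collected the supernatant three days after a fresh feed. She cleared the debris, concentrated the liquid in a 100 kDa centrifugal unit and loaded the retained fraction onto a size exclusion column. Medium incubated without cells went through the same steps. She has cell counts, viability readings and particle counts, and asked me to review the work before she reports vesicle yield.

A 100 kDa membrane deserves scrutiny when serum is passed through it and the filtrate is then used to feed cells. Most of the protein and much of the growth factor activity stay behind, so proliferation can fall during collection even though the cells remain alive. That situation calls for another way of depleting serum, such as polyethylene glycol precipitation.

Her cultures received their normal serum-free medium with all its supplements. The membrane was used only after harvest, when it could no longer affect their nutrition, and she kept the fraction that holds the vesicles. This is ordinary concentration, and she has no reason to change it.

She should go ahead with the usual calculation. For both the sample and the cell-free blank, she multiplies particle concentration by any measurement dilution and by the pooled fraction volume. She then subtracts the blank total from the sample total and divides by the harvest cell count. I would report this as particles recovered per cell over three days, since processing loses some vesicles and counts can include aggregates.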